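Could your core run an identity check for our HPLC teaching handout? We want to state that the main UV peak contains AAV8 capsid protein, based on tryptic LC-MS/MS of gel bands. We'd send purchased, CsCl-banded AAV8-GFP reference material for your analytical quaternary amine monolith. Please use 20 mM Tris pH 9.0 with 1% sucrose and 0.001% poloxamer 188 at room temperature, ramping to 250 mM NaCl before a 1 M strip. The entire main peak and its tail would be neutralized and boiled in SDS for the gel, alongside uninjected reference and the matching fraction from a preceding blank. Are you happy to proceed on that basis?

The handout will claim only that the main UV peak contains AAV8 capsid protein. That requires capsid peptides attributable to the collected fraction, and does not depend on purity, infectivity or separation of empty from full particles. Pooling the peak with its tail is reasonable for this purpose: with purified reference material, it is implausible that the dominant peak is unrelated material while all the capsid hides in the tail.

At pH 9.0 and low salt, AAV8 is expected to bind a quaternary amine monolith and elute within a ramp to 250 mM NaCl, with the strip clearing more strongly retained material. Brief alkaline exposure at room temperature might affect biological activity or add some deamidation, but neither would prevent sequence identification, and the fraction is to be neutralized and denatured anyway. Residual caesium chloride could weaken binding in a raw gradient fraction, but purchased reference material is normally exchanged into formulation buffer.

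Poloxamer, sucrose and salt would be a concern if the fraction went directly into the mass spectrometer. Here, electrophoresis and routine washing of the gel pieces largely remove them, along with the SDS. Chromatography dilutes the sample, but tryptic identification needs only nanograms of protein, and a clear capsid UV peak should supply enough, especially of the abundant VP3.

Mistaken attribution is also covered. The matching fraction from the preceding blank would expose column carryover or handling background, while the uninjected reference shows the expected bands and peptides. Although AAV serotypes share many tryptic peptides, their variable regions provide distinguishing ones, and the input is already a defined AAV8 preparation. The overlap among VP1, VP2 and VP3 sequences is harmless because the statement does not assign individual subunits.

The method and controls match the modest claim being made, so the core can proceed on the basis described.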